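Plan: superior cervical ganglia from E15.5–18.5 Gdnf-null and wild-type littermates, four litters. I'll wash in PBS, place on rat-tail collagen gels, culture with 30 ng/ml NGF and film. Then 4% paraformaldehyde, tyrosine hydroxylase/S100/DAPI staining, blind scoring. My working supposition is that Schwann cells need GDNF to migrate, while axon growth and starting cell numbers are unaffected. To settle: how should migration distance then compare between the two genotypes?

The collagen comes from animal tissue, so in principle it could bring rat GDNF into the null cultures. Rat GDNF would work on mouse cells, and a knockout supplied with its missing factor could look normal. For that to happen, though, the gel would have to deliver an active concentration, roughly in the ng/ml range, throughout several days of migration. Rat-tail collagen is acid-extracted from tendon, which is mostly matrix, contains few cells and is not a rich source of GDNF. Any trace surviving extraction is diluted when the gel is cast and again by the overlying medium, and nothing in the gel replenishes it. Rescue by this route is very unlikely, and the collagen can be used as planned.

If Schwann cells need GDNF to migrate, they should therefore travel a shorter distance from null ganglia than from wild-type ganglia. Wild-type explants can make their own GDNF, while the nulls cannot. NGF at 30 ng/ml will support neuronal survival and axon outgrowth in both, but it acts through different receptors and should not stand in for GDNF.

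In wild-type cultures, the films should show cells leaving the ganglion and advancing along the axons. In null cultures, tyrosine hydroxylase-positive axons should extend about as far, but S100-positive cells and their DAPI-stained nuclei should stay closer to the explant, leaving a longer bare stretch of distal axon. With axon growth and starting cell numbers equal, as supposed, that gap would not be due to shorter tracks or a smaller starting pool.

I will measure from the explant edge to the leading Schwann cells at matched culture times, comparing littermates because the ages span three days, and treating the embryo as the replicate. The size of the reduction depends on how complete the requirement is, but the predicted direction is clear: migration is shorter in the nulls.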